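**Handout: judging modified molecules**

At a glance, an inactive tagged fragment seems to prove that an early stop codon destroys a protein's function. Yet the remaining peptide, only about twenty residues long, can apparently be fully active until the tag is added. The tag possibly upsets its folding, binding or location.

In NMR distance measurements, a protein bearing a magnetic label is compared with one bearing a nonmagnetic mimic. On a flexible arm, the mimic can restrict motion and split signals, probably by docking onto the protein. The mass checks out, but using just one of the split signals makes distances come out too long.

In each case, something added for measurement creates a property that is then assigned to its carrier.

**Exercise**

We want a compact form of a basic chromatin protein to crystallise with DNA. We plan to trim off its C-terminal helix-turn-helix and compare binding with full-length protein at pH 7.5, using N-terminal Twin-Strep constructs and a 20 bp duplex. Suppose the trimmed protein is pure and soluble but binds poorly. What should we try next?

**Solution**

The shortened molecule has been judged only with something attached. It corresponds to the tagged peptide, and its purity, like the correct NMR mass, says nothing about its contacts. A tag can weaken such a truncation, probably by shielding a secondary DNA-binding surface. We might discard a useful crystallisation construct, believing the helix-turn-helix indispensable.

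The full-length control offers no protection, because it can tolerate the very tag that impairs the truncation. Before changing the boundaries, remake both with cleavable tags and purify away tag, protease and uncut material. Titrate against about 1 nM duplexes of 20, 40 and 60 bp, matching buffer and GC content. This length series is particular to DNA binding, where a longer probe can reverse the ranking just as tag removal can. If the untagged truncation binds tightly, set up crystallisation with the shortest duplex that it holds well.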